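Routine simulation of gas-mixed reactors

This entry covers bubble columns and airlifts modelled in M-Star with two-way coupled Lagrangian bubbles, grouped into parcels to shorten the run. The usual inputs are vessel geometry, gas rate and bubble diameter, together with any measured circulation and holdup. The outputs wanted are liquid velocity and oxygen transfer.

1. Set the third-law coupling exponent n to 1. A parcel of N bubbles exerts N^n times one bubble's force, so the 0.5 that M-Star has defaulted to roughly halves circulation at N = 50.
2. Verify velocity, holdup and kLa separately against individual tracking, because kLa barely registers the lost circulation.
3. Inspect industrial cases for unstable surfaces and gas fractions above one, since full coupling concentrates force. Reduce n slightly if necessary.
4. Validate N and n jointly against measured circulation and holdup, since no exponent is established for every vessel.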